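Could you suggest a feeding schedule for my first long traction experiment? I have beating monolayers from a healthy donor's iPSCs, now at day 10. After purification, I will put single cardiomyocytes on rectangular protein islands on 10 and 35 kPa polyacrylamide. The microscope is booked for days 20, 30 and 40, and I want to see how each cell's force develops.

Force trajectories come from cells that survive weeks alone on a gel, so they reflect feeding as well as stiffness. Start purification on day 12 in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. Keep using it through replating until day 40, feeding every other day. No glucose recovery is needed. Restoring glucose yields bigger, stronger cells at day 20, followed by earlier weakening and death, particularly at 35 kPa. Other labs report mixed outcomes, so pilot both media to day 40 at both stiffnesses.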